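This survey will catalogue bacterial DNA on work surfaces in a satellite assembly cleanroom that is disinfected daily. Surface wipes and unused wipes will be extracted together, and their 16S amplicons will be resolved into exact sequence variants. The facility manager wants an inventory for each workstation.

Surfaces this clean will yield so little template that reagent DNA can rival it. Lesser contaminants then turn up irregularly, so deleting the variants seen on unused wipes would leave many false entries.

We will begin by aliquoting an unused-wipe extract into five amplifications and looking for a dominant contaminant common to all. Given one, we will drop tiny features and compile the top five contaminants from each control. The most plentiful of these in a surface wipe will set that wipe's reference level.

Variants above the reference will enter the inventory. Those below a set fraction of it will be excluded, some genuine ones among them. Those between will be marked likely only when missing from every control. A true surface organism that is also a dominant contaminant will remain unresolved.

The fraction will start at 0.2, which suits clustered MiSeq reads but is unproven for exact variants. We will express blank variants relative to their replicate's leader, move the cutoff to where sporadic ones rise sharply in number, and check it on a dilute, staggered mock community, repeating this for new reagent lots.

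Wipes without a reference will have their load measured. If it is low, only variants that repeat across PCRs and cannot be attributed to controls will be inventoried.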